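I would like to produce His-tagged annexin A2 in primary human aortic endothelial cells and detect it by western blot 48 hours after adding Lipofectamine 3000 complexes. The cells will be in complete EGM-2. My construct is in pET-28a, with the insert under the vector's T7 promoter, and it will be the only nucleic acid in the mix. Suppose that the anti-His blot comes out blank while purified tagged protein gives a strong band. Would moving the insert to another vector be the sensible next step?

Yes, reclone it. When a sound CMV-driven plasmid expresses weakly in these cells, keeping 5 µM MRT67307 on for the first 24 hours, with a fresh dose after the 4-hour rinse, raises protein about four- to fivefold. Your insert, however, depends on a T7 promoter, and human cells have no T7 RNA polymerase. Neither an inhibitor nor extra DNA will supply that enzyme. Transfer the tagged coding sequence into a mammalian CMV vector with a Kozak sequence, verify the construct by sequencing, and transfect that instead.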